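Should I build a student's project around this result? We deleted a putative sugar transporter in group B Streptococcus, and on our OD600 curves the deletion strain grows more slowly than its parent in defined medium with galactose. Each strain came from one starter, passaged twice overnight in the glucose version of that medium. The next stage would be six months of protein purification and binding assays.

Spend a week confirming the phenotype first. Your starters had time to accumulate mutants of *fabT*, the fatty acid synthesis repressor gene, which defined medium can favor within one to three overnights. If they spread further in the parent culture, a harmless deletion could appear to slow growth. That selection is documented only narrowly, and its effect on galactose growth is unknown, so test it directly.

1. Return to both frozen stocks and start three colonies of each in Todd Hewitt.
2. Next morning, regrow in that broth to OD600 0.4 and reserve pellets.
3. After two washes in sugar-free defined medium, seed galactose, glucose and no-sugar wells at 0.05.
4. Compare log-linear slopes, leaving out the first one or two doublings.
5. Sequence *fabT* in bulk from the reserved pellets and finished wells, looking for substitutions, double peaks and overlapping traces. Sanger reads can miss variants below about a fifth of the population.

If the defect persists and both strains read as wild type at *fabT*, confirm it by complementation and start the project.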